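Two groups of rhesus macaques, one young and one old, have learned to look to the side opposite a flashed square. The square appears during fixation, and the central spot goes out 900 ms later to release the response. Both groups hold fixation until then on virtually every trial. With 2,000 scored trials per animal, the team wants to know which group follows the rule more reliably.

Let t be the time from cue to saccade. Overall accuracy is the sum, over t, of accuracy at t times the fraction of trials at t. When saccades start around 100 ms after the cue, reflexive capture enters that sum, and groups must be compared along curves of accuracy against t.

Here t exceeds 900 ms, so every term lies on the plateau, and the sum reduces to one minus the lapse rate. Compare ordinary percent correct, with animals as replicates. Timing findings vary between labs, so confirm that earlier and later responses score alike.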